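When is a second opinion worth very little? Consider two programs that assign a lake bacterium to the same genus. If both read a reference alignment with a few misplaced bases, both can be wrong, and comparing their trees will never reveal it.

Or consider two antibodies that find no proline-arginine repeat protein in mouse brain sections, although it is measurable in denatured extracts. Each needs enough exposed target, and the protein's conformation possibly denies them that. Both pairs of opinions rest on a single point of failure.

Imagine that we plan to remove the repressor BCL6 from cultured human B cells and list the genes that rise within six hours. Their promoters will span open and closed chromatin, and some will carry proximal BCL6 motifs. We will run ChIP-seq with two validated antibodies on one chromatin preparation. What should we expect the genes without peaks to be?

Our two answers descend from one sample and one method, so they inherit the same omissions. The fixed chromatin corresponds to the alignment, and the antibodies, like the stains, need an accessible target. Where the omissions fall has to be learned for each factor. For one yeast complex they cluster near start sites, whereas for BCL6 they lie mainly in closed chromatin. So expect that our peakless genes may mix indirect targets with bound ones, although whether such hidden sites regulate anything is largely untested.

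Scan every responsive promoter for motifs, and search other high-quality ChIP maps for missed peaks. Label a gene likely indirect only when it lacks both. Keep those with proximal motifs as candidates until tested without crosslinking or antibodies, for example by mutating the motif in place. At a functional site, that should raise expression and reduce the response to removing BCL6.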